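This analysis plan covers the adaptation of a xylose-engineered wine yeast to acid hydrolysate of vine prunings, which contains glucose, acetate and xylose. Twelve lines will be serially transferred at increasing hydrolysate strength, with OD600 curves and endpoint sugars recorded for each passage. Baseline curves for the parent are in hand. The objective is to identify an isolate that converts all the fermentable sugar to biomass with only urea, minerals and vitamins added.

Eight lines will receive 10 g/L yeast extract and four the production supplements, all restarting at OD600 0.1 or less. Production supplements alone could halt growth before xylose, the last substrate used, and so select only for tolerance. Isolates from every line will then be screened in concentrated production medium, because only some enriched isolates are expected to consume xylose there. Residual xylose and final biomass will be the primary ranking criteria, with lag secondary. Since enrichment is unproven for this feedstock, we will also compare residual xylose between the two regimes.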